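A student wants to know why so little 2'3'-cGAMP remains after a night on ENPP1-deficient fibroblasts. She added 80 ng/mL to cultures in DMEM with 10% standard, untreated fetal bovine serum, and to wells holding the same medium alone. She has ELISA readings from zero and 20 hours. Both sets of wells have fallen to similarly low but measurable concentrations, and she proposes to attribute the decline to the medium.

Attribute the loss to the medium, as she proposes. Near-complete survival would be expected with charcoal-stripped serum, which can lack cGAMP-hydrolyzing activity. Her serum is untreated and therefore supplies soluble ENPP1.

Assume first-order decay, with rate constants m for medium and c for cells. Recovery, the final concentration divided by the initial one, is exp(−mt) without cells and exp(−(m + c)t) with them. Dividing cancels the medium's contribution, so cell-dependent loss equals 1 − (recovery with cells / recovery without cells). Her recoveries are similar, which puts cell-dependent loss near zero.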